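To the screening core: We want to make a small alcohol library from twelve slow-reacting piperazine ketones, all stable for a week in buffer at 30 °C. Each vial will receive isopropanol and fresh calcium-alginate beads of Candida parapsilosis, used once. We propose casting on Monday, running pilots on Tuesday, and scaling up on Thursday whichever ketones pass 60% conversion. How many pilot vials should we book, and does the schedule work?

Reply: Decomposition during the week need not concern us, given your stability figure. Before counting vials, though, note that your cutoff rests on a single way of immobilizing the cells. A gel's crosslinker can shift the output of the catalyst within it, and replicates simply repeat that shift. Calcium could leave some ketones reproducibly below 60%, and you would drop library members that were within reach.

For this yeast, fresh zinc alginate can give substantially higher conversion of such ketones. Support for this covers few substrates and the cause is uncertain, so it won't necessarily rescue them all. Still, zinc is the first choice for disposable beads, as its weakness emerges only over repeated cycles.

Book 48 bead vials, covering twelve ketones with both ions in duplicate, plus twelve free-cell controls at equal biomass and ketone concentration. On Monday evening, cast one slurry into chilled 2% w/v zinc chloride and calcium chloride for a 12-hour cure. On Tuesday, wash three times with 50 mM Tris, pH 7.5, and sample at 2, 4, 8 and 24 hours. Check enantiomeric excess on Wednesday, apply the cutoff to each ketone's better bead type, and cast Thursday's beads that night.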